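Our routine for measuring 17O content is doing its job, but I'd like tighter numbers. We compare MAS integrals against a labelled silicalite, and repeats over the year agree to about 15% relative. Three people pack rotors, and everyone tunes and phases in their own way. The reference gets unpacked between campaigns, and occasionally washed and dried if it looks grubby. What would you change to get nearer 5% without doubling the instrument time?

I'd start by leaving the reference alone. Although silicalite is hydrophobic, it exchanges framework oxygen with liquid water even at room temperature, so each wash can remove label and make your samples read high, with no warning from XRD or silicon NMR. Heating can remove label too, while repacking changes its mass and water content. Pack a dry portion permanently in a tightly capped rotor, keep it in a desiccator, and store a second as a rarely used check. Have its enrichment measured independently now and whenever it gets wet. Brief washes may have cost little, so plot your old results against the washing dates and look for upward steps.

Next, weigh every rotor's contents to 0.1 mg, correct for water and template by TGA, and use the same rotor type and fill height, with spacers to centre the powder.

Then agree on one procedure. Tune and match to minimum reflected power, and fix the gain, spinning rate and a short pulse of about 10 to 15 degrees calibrated on water. Measure T1 once per material and allow for full recovery. Process everything with one script, with the same phasing rule, baseline and integration limits, treating sidebands consistently. Aim for a signal-to-noise ratio above 50, and run the reference once per session.

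To find the remaining scatter cheaply, have all three people process one existing dataset, then retune on one packed rotor, then pack the same powder. Wherever the spread jumps, give that step to one person. Repeatability near 5% is realistic, though absolute accuracy will still depend on the reference assay.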